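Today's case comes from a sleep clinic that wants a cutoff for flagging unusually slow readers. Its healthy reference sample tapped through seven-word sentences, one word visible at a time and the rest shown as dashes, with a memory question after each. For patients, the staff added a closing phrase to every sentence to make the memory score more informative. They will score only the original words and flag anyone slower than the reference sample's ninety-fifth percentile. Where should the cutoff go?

You cannot place it from that reference sample. I know the scored words are the same, and you may even expect patients to linger because they have more to remember. But in this display, extending a sentence can cut the time spent on its original words by around a quarter. A harder memory question does not guarantee more careful reading.

Follow that through to the decision. Imagine a patient who would be twenty percent above the cutoff on the short version. Multiply 1.2 by 0.75, and she is now ten percent below it. The clinic misses her. Dropping the old final word will not rescue the cutoff, because earlier words speed up too.

So have healthy readers take exactly the patients' version, with the same sentence lengths, number of trials and questions. Compute each person's mean log reading time, and take the ninety-fifth percentile of those scores.

Could we just shrink the old cutoff by a quarter? No, because the evidence for that size is thin, and it may differ in this population. To find out, randomly assign readers to the two versions.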